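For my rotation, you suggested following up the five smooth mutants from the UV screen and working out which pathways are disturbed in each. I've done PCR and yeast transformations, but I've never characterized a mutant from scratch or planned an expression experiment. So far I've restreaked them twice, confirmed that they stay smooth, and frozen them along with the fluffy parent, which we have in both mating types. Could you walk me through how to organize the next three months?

Do the genetics first, since UV leaves many unrelated mutations. In month one, photograph colonies, compare growth and agar invasion, and check for petites on glycerol. Cross each mutant to the parent to test dominance, using a parental diploid as the control because ploidy affects fluffiness. Get help dissecting about twenty tetrads each, looking for the 2:2 segregation of a single locus.

In month two, intercross recessive mutants for complementation groups. Sequence the parent and pooled smooth segregants, checking chromosome copy number too. Pilot RNA extraction and FLO11 qPCR meanwhile. Build a cis3 deletion as your colony shape control, checking that it is smooth and retains FLO11 expression in your background. Deleting FLO11 can alter many genes, including its own regulators, so overlap with that strain alone doesn't implicate smoothness.

By week nine, submit RNA from the parent, the cis3 and flo11 deletions and your best two or three backcrossed mutants, with four replicates grown and harvested together. While waiting, test candidates by restoring the parental allele. One confirmed gene would make a good rotation.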